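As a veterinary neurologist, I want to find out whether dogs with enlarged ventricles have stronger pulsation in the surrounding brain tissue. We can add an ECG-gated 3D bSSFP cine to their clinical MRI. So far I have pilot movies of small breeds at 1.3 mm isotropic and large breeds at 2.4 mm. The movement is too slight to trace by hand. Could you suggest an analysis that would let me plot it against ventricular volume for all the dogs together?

Settle on one voxel size before recruiting further. Phase-based optical flow can estimate movements this small, but voxels coarser than about 1.8 mm can inflate them, even with matched matrix and physical smoothing. Your large breeds could seem more pulsatile simply because of their protocol.

Coarse voxels need not dilute motion, because the method infers it from intensity changes. Brightness fluctuations in voxels straddling the ventricular wall may be read as displacement. That mechanism is unproven, and the limit comes from qualitative human evidence, so check it in dogs.

1. Scan every breed at 1.3 mm if feasible, or at one shared size up to 1.8 mm. Record heart rate and check for global flicker.
2. Scan one dog twice at both pilot resolutions. Leave the 2.4 mm pilots out unless the resolution difference falls within repeat variability. No correction factor is established.
3. Pad all volumes in image space to one matrix, so that the filters match and spacing is preserved.
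4. Apply a complex steerable pyramid with six orientations to each frame, obtaining responses R, amplitudes A and phases φ.
5. Join five copies of the cycle and retain the first four cardiac harmonics of the phase changes Δφ.
6. Evaluate ∇φ = Im(conj(R)∇R)/A², differentiating the demodulated response and adding the carrier term back analytically.
7. Minimize Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels and a Gaussian window W. Convert the displacement u to millimetres.
8. Treat σ = 6 mm as a provisional window, since canine brains are smaller. Keep levels and bands that look coherent when amplified separately, find the σ at which the field stabilizes, and freeze the settings.
9. Mask motion above 1.5 voxels, and check amplitudes against DENSE or integrated phase-contrast velocities.

You can then plot apparent displacement against ventricular volume.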